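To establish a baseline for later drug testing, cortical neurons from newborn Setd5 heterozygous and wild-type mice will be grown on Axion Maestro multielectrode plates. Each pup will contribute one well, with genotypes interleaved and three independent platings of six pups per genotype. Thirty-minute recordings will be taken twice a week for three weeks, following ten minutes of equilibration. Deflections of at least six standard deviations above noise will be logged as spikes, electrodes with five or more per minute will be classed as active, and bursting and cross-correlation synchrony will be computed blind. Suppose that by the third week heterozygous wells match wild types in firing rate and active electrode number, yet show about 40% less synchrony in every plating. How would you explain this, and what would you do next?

Synchrony depends on when spikes occur, so it can fall while firing rate and active electrode number stay constant. Matching on those two measures also makes it unlikely that the correlations are lower simply because fewer spikes or electrodes were sampled.

The main technical question is whether the logged events are really action potentials. Gaussian noise crosses six standard deviations roughly a few times per thousand minutes per electrode, far below the activity criterion of five per minute. Shared electrical interference could cross the threshold and inflate synchrony, but it would have to favour wild-type wells in three separate platings despite interleaving, while leaving spike counts matched. That is implausible.

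The likeliest explanation is that Setd5 haploinsufficiency weakens or delays functional coupling between neurons that remain normally active. Fewer or weaker excitatory synapses are the leading candidate, although altered inhibition could contribute. The next step is to examine network burst participation and the existing time course, then record for longer to distinguish delay from a persistent deficit. Synaptic puncta counts and miniature excitatory and inhibitory currents would locate the defect. Meanwhile, synchrony is a reasonable endpoint for drug testing, with firing rate tracked alongside it to distinguish restored coordination from general excitation.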